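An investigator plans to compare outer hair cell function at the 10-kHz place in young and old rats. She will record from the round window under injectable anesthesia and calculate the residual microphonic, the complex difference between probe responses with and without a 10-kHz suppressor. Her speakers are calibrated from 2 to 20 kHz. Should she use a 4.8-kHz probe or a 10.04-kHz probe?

Either choice yields a total from many sources, and a total can stay small despite strong local activity if other sources mask or counter it. In worms, scavenger cells that gather peptide from many neurons can miss increased release from a few, probably partly because the rest keep secreting.

Here the electrode is the collector, and its sources have phase as well as size. The 10.04-kHz probe peaks within the suppressed region, where rapid phase rotation should set neighboring currents against each other. Both age groups might then sit at the noise floor and appear alike.

The 4.8-kHz probe is the better starting choice. It should drive that region nearly in phase, while the suppressor still fixes the tested place at 10 kHz. Chinchilla residuals are about 8 dB below the probe-alone response with octave spacing, compared with about 18 dB for adjacent tones at 4 kHz. Because rats may differ, she should check both probes in young animals, starting at 30 dB SPL with a 55 dB SPL suppressor, and require residuals at least 6 dB above noise.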